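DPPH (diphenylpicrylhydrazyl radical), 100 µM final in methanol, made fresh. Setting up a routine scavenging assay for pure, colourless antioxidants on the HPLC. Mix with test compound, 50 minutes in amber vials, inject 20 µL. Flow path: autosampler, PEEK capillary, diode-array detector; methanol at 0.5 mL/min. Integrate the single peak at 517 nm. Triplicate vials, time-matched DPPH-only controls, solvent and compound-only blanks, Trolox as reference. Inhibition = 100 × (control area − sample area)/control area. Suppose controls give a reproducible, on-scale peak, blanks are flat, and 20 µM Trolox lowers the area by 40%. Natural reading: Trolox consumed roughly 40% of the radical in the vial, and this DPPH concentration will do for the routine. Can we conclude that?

The conclusion requires peak area to track the radical remaining in the vial. During the 50 minutes, DPPH can react with Trolox or decay through light and solvent reactions. Fresh solution and amber vials limit that background loss, and time-matched controls account for it.

After injection, the mixture passes through a capillary with no column, so the single peak contains radical, reduced DPPH, antioxidant and oxidation products together. This matters only if the other species absorb appreciably at 517 nm. Flat blanks exclude the solvent and parent compound, and oxidised Trolox absorbs mainly in the ultraviolet. Reduced DPPH is pale yellow, and its weak tail would cause only a slight underestimate. Even at a tenth of the radical's absorptivity, a 40% fall in area would correspond to 44% consumption.

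Radical could also be lost in transit. However, 20 µL is swept out in about 2.4 seconds at 0.5 mL/min, and an ordinary capillary adds only seconds, which is negligible beside the incubation. The carrier matches the sample solvent, PEEK is essentially inert here, and there is no stationary phase to retain or reduce the radical.

At the detector, an on-scale peak could still be nonlinear. With an absorptivity of roughly 12,000 per molar per centimetre, 100 µM DPPH gives about 1.2 absorbance units in a standard 10 mm cell before dispersion lowers it. That is within the normal linear range of a diode-array detector, so area at constant flow should be proportional to concentration.

Stoichiometry provides an independent check. Each Trolox molecule reduces about two radicals, so 20 µM should consume about 40 µM of the initial 100 µM. The supposed decrease matches this, which argues against substantial detector compression or product interference. It also leaves about 60% of the radical, so the response is not limited by reagent exhaustion.

On these results, Trolox consumed roughly 40% of the radical in the vial, and the routine can go ahead as planned with 100 µM DPPH.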